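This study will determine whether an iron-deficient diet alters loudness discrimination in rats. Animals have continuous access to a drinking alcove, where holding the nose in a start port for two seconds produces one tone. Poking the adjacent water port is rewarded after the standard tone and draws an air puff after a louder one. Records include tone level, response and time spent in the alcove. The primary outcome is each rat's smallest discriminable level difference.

A withheld poke is informative only if the animal came intending to respond. Where mere entry triggers a tone, fleeting visits get scored as withholding, which raises false alarms and thresholds and can justify a duration cutoff. Here, a tone requires a two-second hold, so a rat that wanders in and out generates no trial. We will therefore analyse every initiated trial, however soon the rat leaves.

For each animal and level difference, the hit rate H will be the withholding rate for louder tones, and the false-alarm rate F will be that for standard tones over the same days. Each will be estimated as (withheld trials + 0.5)/(trials + 1) to keep scores finite.

Sensitivity will be d′ = z(H) − z(F), with z denoting the inverse standard normal distribution function. We will interpolate the level difference at d′ = 1 and compare diets using one threshold per rat. We will also report the criterion, −[z(H) + z(F)]/2, since diet could change willingness to poke. A closing easy block will check continued task performance.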